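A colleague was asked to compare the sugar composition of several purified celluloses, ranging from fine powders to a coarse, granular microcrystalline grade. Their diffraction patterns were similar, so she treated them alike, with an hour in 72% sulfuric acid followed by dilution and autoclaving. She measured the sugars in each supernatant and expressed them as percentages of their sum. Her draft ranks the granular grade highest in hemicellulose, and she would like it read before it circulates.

The ranking is not yet supported. Some coarse, agglomerated celluloses dissolve incompletely in an hour, even when products of almost identical crystallinity dissolve well. The missing glucose enlarges the apparent hemicellulose share, and dividing by total sugars conceals the loss.

She should first look for pellets and recalculate against dry sample weight. This means multiplying each sugar's mass in the whole hydrolysate by 0.90 for hexoses or 0.88 for pentoses, then dividing by its standard's fractional recovery. Together, these masses should nearly equal what she weighed.

She should then ball-mill and dry the granular grade and swell it for four hours at room temperature before diluting and autoclaving. Because support for that duration is limited, one-hour portions and an easily hydrolysed control belong in the same run. More glucose with unchanged xylose and mannose would show that an hour was too short. Those two sugars generally withstand the longer wait, although a drop in xylose would indicate degradation. If several percent remains missing, she should check lignin and extractives and report the gap.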